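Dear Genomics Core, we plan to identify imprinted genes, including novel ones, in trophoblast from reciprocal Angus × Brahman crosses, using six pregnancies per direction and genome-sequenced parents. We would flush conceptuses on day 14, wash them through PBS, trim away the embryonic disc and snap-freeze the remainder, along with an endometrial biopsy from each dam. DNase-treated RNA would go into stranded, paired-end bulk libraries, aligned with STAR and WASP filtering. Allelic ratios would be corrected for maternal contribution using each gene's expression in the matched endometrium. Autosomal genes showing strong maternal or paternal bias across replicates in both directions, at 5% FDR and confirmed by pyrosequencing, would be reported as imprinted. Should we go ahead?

Reciprocal crosses separate parental origin from breed effects, because an allele favoured for being Angus remains favoured whichever parent supplies it. Mapping bias likewise follows sequence and is further reduced by WASP. Maternal RNA is different: it favours the dam's alleles in both directions, and pyrosequencing the same material would reproduce the error.

The question is therefore how much maternal material these samples could contain. At day 14, the bovine conceptus lies free in the uterine lumen, with attachment beginning at roughly day 19 to 20. It has no maternal blood supply or intermingled uterine tissue, and washing should remove most loose cells. Oocyte transcripts should be negligible after genome activation at around the eight-cell stage and the extensive growth since. Uterine vesicles may deliver some RNA, but probably too little to cause strong, consistent bias in adequately expressed genes.

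The correction also deserves scrutiny, since a biopsy contains stroma, glands and vessels, whereas carryover would mostly be shed epithelium or blood cells. In heavily contaminated tissue, that mismatch could leave false maternal calls for genes underrepresented in the biopsy. Here the maternal fraction should be close to zero, so an adjustment proportional to it, and any error in that adjustment, should be small. The biopsies also identify the abundant uterine transcripts for which trace carryover would matter most.

Trimming the disc leaves some extraembryonic endoderm beneath the trophoblast, but this shares the conceptus genotype and cannot mimic imprinting. Restricting calls to autosomes avoids complications from sex and X inactivation, while the parental genomes establish which variants are informative.

The study can go ahead as planned. Confidence is fairly high that maternal contamination poses little risk, chiefly because collection precedes attachment. The resulting list will describe imprinting at day 14 among expressed genes with informative variants.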